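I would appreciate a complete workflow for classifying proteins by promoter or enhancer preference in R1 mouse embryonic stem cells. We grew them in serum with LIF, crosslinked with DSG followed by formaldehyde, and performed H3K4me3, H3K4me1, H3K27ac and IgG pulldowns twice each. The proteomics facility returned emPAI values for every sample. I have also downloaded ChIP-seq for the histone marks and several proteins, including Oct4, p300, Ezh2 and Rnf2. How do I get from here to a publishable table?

The most important precaution is to identify Polycomb proteins by name. Your pulldowns register marks over all the chromatin a protein covers, regardless of where its peaks are annotated. Active promoters have abundant H3K4me3, but Polycomb extends across broad regions around repressed promoters, where H3K4me3 and H3K4me1 are comparably scarce. Expect close scores, with Ezh2, Suz12, Jarid2 and Mtf2 falling just on the enhancer side despite binding bivalent promoters.

1. Average each protein's duplicate emPAI values, and keep those reaching at least five times IgG.

2. Enter a preliminary promoter call if H3K4me3 is higher, or an enhancer call if H3K4me1 is higher. List H3K4me3/H3K4me1 alongside it.

3. Label every PRC1 and PRC2 subunit unreliable, and annotate any enhancer call among them as possible occupancy around repressed promoters. Keep the label if Rnf2 comes out on the promoter side, because the closeness is more predictable than the direction. Keep it also when duplicates or partner subunits agree, as they draw on the same chromatin.

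4. Label other close results ambiguous. They do not establish binding at both kinds of element.

5. Rank the activity of bound regions using emPAI(H3K27ac) / max[emPAI(H3K4me3), emPAI(H3K4me1)], only for proteins with emPAI around 0.1 or higher. Low activity with close scores suggests repressed promoters without proving it.

6. Bin your downloaded ChIP-seq signals and correlate each protein with each mark. View both marks over the entire bound region and several kilobases beyond it.

7. Use the margins of the incorrect calls to decide what counts as close, and update step 4. Report promoter and enhancer accuracy separately, both including and excluding Polycomb.

Clear margins remain useful, although real enhancer binders often sit at promoters too. The supporting evidence covers only one cell line and protocol, so your own validation must set the threshold. Whether other proteins that spread around weak promoters share the bias is untested.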